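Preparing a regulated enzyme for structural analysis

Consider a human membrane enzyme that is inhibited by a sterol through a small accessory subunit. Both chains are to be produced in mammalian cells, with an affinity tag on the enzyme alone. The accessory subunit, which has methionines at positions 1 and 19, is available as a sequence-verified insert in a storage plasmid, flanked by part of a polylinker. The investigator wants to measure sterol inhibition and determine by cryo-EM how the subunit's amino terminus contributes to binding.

Transfer the coding region without its inherited upstream bases, and validate the product against a deliberately shortened version. Simply moving a convenient restriction fragment can carry along a few nucleotides that may favor initiation at an internal methionine. The resulting protein can be the major species and still copurify with its tagged partner. A well-behaved sample and a good structure are therefore compatible with complete loss of regulation.

Begin by listing the early in-frame methionines. For a start at position n, the mass lost is approximately (n − 1) × 0.11 kDa. Here it is about 2 kDa.

Next, select a restriction site that leaves the polylinker behind, or design a forward primer consisting solely of a clamp, the cloning site, a Kozak element and the first coding bases. Retain the natural second residue even if alanine would give a better Kozak match, since this substitution can weaken ligand inhibition. Avoid an amino-terminal tag. Such a tag selects for intact chains when used for purification, but it alters the region under study.

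Prepare a second construct beginning at methionine 19, and sequence both from the promoter through the downstream junction. Run the purified complexes in adjacent lanes of a gel capable of separating species 1–2 kDa apart. The intact subunit should form one band that migrates more slowly than the control. Comigration or a doublet suggests truncation, and band intensity does not identify the correct form. Mass spectrometry or N-terminal sequencing resolves ambiguous cases.

Finally, determine specific activity and sterol dose response for the free enzyme and both complexes. If the nominally intact complex resembles both controls, examine the construct before accepting a negative result or starting microscopy. Missing density will not decide the matter, because absent and mobile residues look alike.

The evidence behind this precaution is narrow, and downstream initiation is inferred. Many leaders are harmless, and length alone is not an established cause. Removal is the default because it costs so little.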